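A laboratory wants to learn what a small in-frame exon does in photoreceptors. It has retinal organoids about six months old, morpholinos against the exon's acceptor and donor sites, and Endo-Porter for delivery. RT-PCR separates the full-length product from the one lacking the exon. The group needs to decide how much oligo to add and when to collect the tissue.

The gel reports the whole mRNA pool, but a morpholino alters only transcripts that have yet to be spliced. Before the shorter band can grow, the oligo must penetrate tissue, escape endosomes and reach nuclei, and old mRNA must be replaced. Each step may be slow. Meanwhile, morpholinos resist degradation, and nondividing photoreceptors do not dilute them. Slow arrival with little loss predicts skipping that climbs for weeks, so the two-day harvest used for monolayers can condemn a good oligo.

Expect roughly a third of transcripts to be skipped by week four after one low dose, and over half with weekly dosing. Higher concentrations buy earlier skipping at the cost of toxicity. The procedure follows from this.

1. Rank the oligos in a short concentration series, accepting that they may separate only at toxic levels.
2. Set the working concentration by lactate dehydrogenase release. Start near 10 µM, and expect toxicity from about 25 µM.
3. Run single and weekly doses for at least four weeks, each with age-matched control-oligo organoids. Log medium changes, which limit exposure.
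4. At each harvest, calculate percent skipping as 100 × skipped / (skipped + full-length).
5. If skipping is weak, add time or doses before raising concentration. If the last value is highest, finding the peak requires longer sampling.
6. Confirm by qPCR. With nearly complete baseline inclusion and stable total transcript, the percentage loss of exon-containing mRNA should approximate percent skipping.
7. Phenotype late, and measure total mRNA and protein. Even in-frame skipping can lower protein, so compare with a knockdown of all isoforms.

The mechanism is untested, and the evidence for the rise is narrow and ends at four weeks. Check it with your own time course, especially with dividing cells, other chemistries or delivery methods, or products subject to nonsense-mediated decay.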